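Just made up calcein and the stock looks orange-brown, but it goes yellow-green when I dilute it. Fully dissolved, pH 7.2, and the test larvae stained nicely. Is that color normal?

Yes, that color is normal. Concentrated calcein absorbs blue and some green light strongly and quenches its own fluorescence, so it looks orange-brown. Diluting it relieves the quenching and reveals the familiar yellow-green.

With the dye fully dissolved, the pH at 7.2 and the test larvae well stained, your stock is ready to use. Keep it wrapped in foil at 4 °C, or freeze aliquots for longer storage, and replace it if it turns cloudy, develops sediment or starts staining weakly.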